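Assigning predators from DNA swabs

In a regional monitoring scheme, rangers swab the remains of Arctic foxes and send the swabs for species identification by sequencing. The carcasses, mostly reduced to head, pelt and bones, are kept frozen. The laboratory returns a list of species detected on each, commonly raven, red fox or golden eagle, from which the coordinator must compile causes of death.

A table built from these detections would credit scavengers with kills, because the fatal wounds may have been eaten before swabbing. Retrieve the carcasses and inspect inside the jaws first, where feathers bitten from an attacker can persist. Photograph them, store them separately and have them identified. Then skin the upper neck and shoulders, however sound the skull. Talon punctures with bleeding establish eagle predation, while eagle feathers in the mouth make it probable unless another killer is indicated. Cut ribs show only feeding, possibly by eagles. Feather evidence remains thin and its absence proves nothing, so consult any camera images.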